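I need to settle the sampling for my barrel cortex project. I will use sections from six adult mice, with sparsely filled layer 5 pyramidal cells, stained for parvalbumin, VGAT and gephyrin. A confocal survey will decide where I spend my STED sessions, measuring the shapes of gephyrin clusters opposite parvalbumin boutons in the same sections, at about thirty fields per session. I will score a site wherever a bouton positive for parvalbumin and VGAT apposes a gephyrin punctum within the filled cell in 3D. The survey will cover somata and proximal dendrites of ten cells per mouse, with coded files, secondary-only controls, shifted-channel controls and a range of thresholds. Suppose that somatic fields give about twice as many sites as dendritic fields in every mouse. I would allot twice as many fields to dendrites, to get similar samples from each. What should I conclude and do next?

A twofold excess at somata is plausible for basket cell input, but it could partly reflect how much membrane a field contains. A soma 20 µm across has about 1,200 µm² of surface, while 30 µm of a 3 µm dendrite has about 300. That would matter if I were claiming a difference in synaptic density. For booking STED time, sites per field is the quantity I need.

Confocal axial resolution of around 0.6 to 0.8 µm exceeds the size of many gephyrin clusters, so I risk scoring some that belong to neighbouring cells or merging adjacent ones. The shifted channels and threshold series should expose a large effect of this kind, and agreement across six mice makes one odd preparation an unlikely explanation. The allocation is also forgiving. With ten somatic and twenty dendritic fields, a true ratio of 1.5 gives samples in the proportion 3 to 4, and a ratio of 3 gives 3 to 2. For the same total, either imbalance increases the standard error of the comparison by only about 1 to 2%.

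Bleaching could matter because I am reusing the sections, but an ordinary confocal stack should consume little of the life of a dye stable enough for STED. Cluster orientation will affect apparent shape in both compartments, though no different division of fields would cure that. Neither seems a good reason to delay.

I conclude that somatic fields yield about twice as many candidate sites under my imaging conditions, which is enough to settle the sampling. I will go ahead with ten somatic and twenty dendritic fields per session across the six mice.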